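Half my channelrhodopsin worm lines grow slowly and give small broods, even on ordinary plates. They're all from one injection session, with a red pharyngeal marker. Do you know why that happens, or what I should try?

My best bet is that the arrays carry too much DNA from one component, most likely the pharyngeal marker. If it is myo-2-driven, high copy numbers can impair feeding, causing slow growth and small broods. Each line forms its own array, so one mix can give both healthy and sick lines. Channelrhodopsin activation is unlikely without added retinal.

Compare red and non-red siblings from a sick line for growth, brood size and pumping, then work through these possibilities:

1. If only red animals are sick, especially with very bright, misshapen or slowly pumping pharynxes, blame the marker. Reinject it at 1 to 2.5 ng/µL, or switch to a coelomocyte marker.
2. If red animals are sick but feed normally, suspect excess channelrhodopsin or its promoter. Try that plasmid at 5 to 20 ng/µL, with carrier DNA bringing the total to 100 ng/µL.
3. If non-red animals and their offspring are also sick, suspect a background mutation or contamination. Bleach the line, then outcross it if needed.

You may not need to reinject at all. If two or three healthy lines express in the right cells and respond to blue light on retinal, freeze those and discard the sick ones, whose defects would confound behavioral assays. If every expressing line is unhealthy, make a single-copy insertion, accepting that responses may be weaker.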